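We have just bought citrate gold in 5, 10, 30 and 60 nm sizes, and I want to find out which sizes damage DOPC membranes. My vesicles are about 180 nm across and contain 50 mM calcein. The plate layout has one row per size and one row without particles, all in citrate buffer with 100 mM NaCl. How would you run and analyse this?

Double the layout so that every row, including the blank, has a partner in sucrose instead of NaCl. Expect negligible leakage across these sizes in sucrose, although 10 nm gold can release dye quickly in saline. Your present plate could therefore credit size alone with damage that also requires salt, and its blank would give no warning.

Collect one vesicle batch into buffered sucrose by size exclusion. Measure the loading solution's osmolarity and adjust both media to it, with buffer and pH unchanged. Use the same particle-to-lipid ratio in partner rows. Read over time, add Triton, and convert to percentages with 100 × (F − Fblank)/(FTriton − Fblank), taking blanks from the matching medium. Add wells lacking both osmolytes, with and without gold, to test for protection by sugar.

Report each size by medium. Evidence for the salt effect is limited to 10 nm gold, so your other sizes are open questions. Check aggregation by light scattering and attachment by electron microscopy, since dark wells can hide clustering, partial wrapping or no binding.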